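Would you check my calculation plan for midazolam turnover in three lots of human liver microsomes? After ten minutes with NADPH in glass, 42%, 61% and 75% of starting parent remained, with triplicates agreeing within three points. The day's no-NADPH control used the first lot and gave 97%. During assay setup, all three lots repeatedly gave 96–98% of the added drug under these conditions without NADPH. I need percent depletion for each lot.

The natural first move is to subtract each result from the shared 97% control, and here that is correct.

Sharing goes wrong when preparations lose different amounts of a hydrophobic drug without metabolizing it. Such differences can reach tens of percentage points and pass for turnover, even in glass at matched protein. Your setup runs already show equal, nearly complete recovery for these same lots under these conditions, so one control can represent all three.

Use 100 × (parent without NADPH − parent with NADPH) / starting parent. This gives NADPH-dependent depletion of 55% for the first lot, 36% for the second and 22% for the third. Even the smallest value is well above both the 3% background loss and your replicate scatter, so parent depletion is a suitable readout and you need no further incubations.

Report the three values as depletion at ten minutes, with their variability and the measured and nominal starting concentrations. Include the setup recoveries in your methods so that readers can see why the control was shared.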